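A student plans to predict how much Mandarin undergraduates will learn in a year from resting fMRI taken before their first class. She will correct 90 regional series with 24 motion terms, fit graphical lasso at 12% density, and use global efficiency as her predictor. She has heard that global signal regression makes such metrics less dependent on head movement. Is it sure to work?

**1. Will regression weaken the dependence on movement?**

Yes. For young adults with this parcellation and correction, graphical lasso alone leaves global metrics correlated with motion at roughly 5–25% density, and regression beforehand weakens those correlations. She should average the 90 series at each time point, regress each series on that average, and fit the residuals. Otherwise, if restless students learn differently, movement could masquerade as a network predictor.

**2. Could she enter the average as a 91st node instead?**

No. Partial correlation seems as though it should then account for the shared signal, but the motion correlations stay as they were. The regression has to precede the fit.

**3. Will the resulting networks be more accurate?**

That is not assured. Regression might remove an artifact, or it might erase real neural differences between restless and still people. She should correlate efficiency with mean framewise displacement across students, with and without regression. She will use regression where it weakens that correlation, and report the language prediction both ways, along with any dependence that remains.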